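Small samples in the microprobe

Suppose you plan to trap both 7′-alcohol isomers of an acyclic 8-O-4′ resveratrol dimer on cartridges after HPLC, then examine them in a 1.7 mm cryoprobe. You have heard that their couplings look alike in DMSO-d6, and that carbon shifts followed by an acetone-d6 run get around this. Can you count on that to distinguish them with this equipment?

Yes, these differences do not depend on the probe.

1. Set aside the DMSO-d6 couplings, because both isomers give about 6–7 Hz.
2. Acquire both carbon spectra in DMSO-d6 with matched conditions and referencing, because the C-7′ and C-8′ gaps are only around 0.5–1 ppm.
3. Take the isomer downfield at both carbons as threo, relying on published precedent for the direction.
4. Measure the H-8′ doublets in acetone-d6, because the threo coupling is roughly 1 Hz greater there.
5. Accept names on which both tests agree, and otherwise seek an authentic standard.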